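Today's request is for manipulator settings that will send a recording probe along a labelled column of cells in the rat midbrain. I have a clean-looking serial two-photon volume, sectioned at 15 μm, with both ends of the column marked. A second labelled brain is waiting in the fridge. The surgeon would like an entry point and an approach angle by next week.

Joining those marks would build any sectioning drift into the surgery. Smooth stacks can hide a few hundred microns, though that estimate comes from one instrument, so I must measure ours.

I will embed the second brain among 90 μm fluorescent spheres, whose true lateral centres stay constant through depth. After matching them across cuts, I will fit all plane offsets jointly to their apparent displacements by least squares, weighting by inverse summed centre variances and fixing one plane. Only after subtracting those offsets and checking that held-out beads stand straight will I calculate the trajectory.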